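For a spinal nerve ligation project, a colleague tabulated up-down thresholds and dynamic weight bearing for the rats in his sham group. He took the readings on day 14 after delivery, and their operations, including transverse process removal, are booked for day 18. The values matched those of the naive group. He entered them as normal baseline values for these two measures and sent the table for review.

Keep the readings as the baseline and proceed. Normal thresholds can mislead after nerve exposure and bone removal, when the operated paw may still overreact to strong forces. These readings precede any operation, so residual surgical hyperalgesia cannot affect them, and his interpretation is sound.

The issue would arise only if he later claimed postoperative recovery. Findings on that are mixed, so he would need to check it himself, comparing before-and-after changes in graded responses above threshold between sham and naive rats. The present table needs no correction.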